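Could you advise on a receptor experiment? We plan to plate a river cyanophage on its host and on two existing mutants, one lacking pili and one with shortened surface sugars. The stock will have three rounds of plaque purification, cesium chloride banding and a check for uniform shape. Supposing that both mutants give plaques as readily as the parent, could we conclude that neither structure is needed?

Your inference treats everything that shares a density and a shape as the same agent. Sorting by so few properties lets different things fall into one class, whose behaviour is then ascribed to a single member. People studying Trichoderma fungi face this when an unrelated spot sits exactly where auxin should on a chromatography plate, and they need its colour and its response to a precursor to tell.

In your case, one phage might need pili while another needs the sugars. Each mutant would still give plaques, and you could discard two real receptors. That is only a possibility, but your purification can't exclude it. Two distinct phages that look the same can remain together through three plaque rounds and banding, and recur in one plaque. The evidence is narrow, and there is no established explanation.

For now, you could say only that the stock infects both mutants. Sequence DNA from nuclease-treated particles of that stock, assemble it de novo, and inspect all viral contigs and unmapped reads. One genome explaining essentially all viral reads would support your interpretation. With several, run genome-specific PCR on fresh single-plaque lysates, and measure by quantitative PCR which genome increases on each mutant.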